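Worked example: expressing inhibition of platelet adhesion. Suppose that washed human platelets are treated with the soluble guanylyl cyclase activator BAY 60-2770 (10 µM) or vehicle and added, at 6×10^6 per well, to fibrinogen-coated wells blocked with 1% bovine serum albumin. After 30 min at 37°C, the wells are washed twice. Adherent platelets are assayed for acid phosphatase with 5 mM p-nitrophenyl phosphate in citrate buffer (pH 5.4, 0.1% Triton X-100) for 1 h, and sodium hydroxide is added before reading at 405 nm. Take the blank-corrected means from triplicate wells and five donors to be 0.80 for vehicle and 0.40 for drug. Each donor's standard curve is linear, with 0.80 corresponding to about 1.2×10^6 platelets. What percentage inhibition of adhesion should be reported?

I'm using enzyme activity to count platelets, so I should ask whether the drug could lower the colour without lowering the count. To explain this result, it would have to halve the acid phosphatase activity per platelet. BAY 60-2770 acts on guanylyl cyclase, and I see no reason for it to inhibit this enzyme. Two washes remove most free drug, and lysis in Triton at pH 5.4 ends normal signalling. Reduced secretion might leave slightly more enzyme in treated platelets, but that should be a small effect and would understate inhibition. Lysing equal numbers of treated and untreated platelets would check this, though I wouldn't expect a meaningful difference.

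I also need absorbance to be proportional to platelet number. The readings are blank-corrected and the standard curves are linear, so 0.80 represents about 1.2×10^6 platelets and 0.40 about 0.6×10^6. Adhesion therefore falls from roughly 20% to 10% of those added.

I would report 50% inhibition of adhesion to fibrinogen at 10 µM BAY 60-2770, calculated as 100 × (1 − 0.40/0.80), with the spread taken from each donor's paired drug and vehicle values.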